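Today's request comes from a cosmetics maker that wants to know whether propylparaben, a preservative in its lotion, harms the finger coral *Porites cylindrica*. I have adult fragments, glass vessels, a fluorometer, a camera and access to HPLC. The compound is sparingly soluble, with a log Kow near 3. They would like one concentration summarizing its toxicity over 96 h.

Most people would dissolve it in dimethylformamide (DMF), stay within 100 µL/L and trust a normal-looking solvent control. But *Montipora digitata* can eject its digestive filaments below that limit, while survival, tissue, colour and photosynthetic yield (Fv/Fm) give no warning even at about fifteenfold higher doses. That is known from just one clone, but I have no grounds to assume *Porites* is tougher. I'll work without solvent.

1. I'll stir excess powder into seawater, in glass, for at least 48 h at test temperature.
2. After it settles for at least an hour, I'll collect the central 80% with a glass pipette, avoiding particles.
3. This stock sets my maximum dose. A pilot will decide the seawater dilutions, because bleaching can start hundreds of times below lethal levels.
4. Each group gets six individually housed fragments. Alongside seawater controls, I'll run 38 µg/L nominal copper (80 µg/L CuCl₂), checking that it bleaches this species without affecting survival or Fv/Fm.
5. I'll transfer fragments to new solutions at 48 h and analyse fresh and aged water. Losses above 20% mean more frequent renewal.
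6. Recovery is 100 × measured/nominal. Outside 80–120%, I'll use mean measured concentrations.
7. Bleaching is each fragment's greyscale brightness gain between standardized photographs, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum). This does not measure pigment lost.
8. I'll provisionally borrow the control limits proposed for *Montipora*: no deaths, tissue loss in at most one fragment, starting Fv/Fm of at least 0.45, and bleaching no higher than 30%.
9. The client gets whichever is lower, the bleaching EC50 or the LC50.

If I am forced back to DMF, I'll aim for 6 µL/L or less, equal across treatments, without assuming that is safe. I'll examine solvent and seawater controls under a stereomicroscope for ejected filaments and deeply retracted polyps. Untreated fragments occasionally eject too, so what matters is an excess with solvent. That would mean reducing DMF and reporting possible confounding.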